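Can a culture appear to consume benzene without touching it? Microbes that degrade benzene using nitrate release nitrite, so nitrite is a tempting measure of progress. In heavily diluted communities, however, it can accumulate before benzene falls, probably because other members feed on vitamins in the medium. Early degradation is then overstated.

The general difficulty is that a signal with two sources can be strong while the interesting source is nearly silent.

**Exercise**

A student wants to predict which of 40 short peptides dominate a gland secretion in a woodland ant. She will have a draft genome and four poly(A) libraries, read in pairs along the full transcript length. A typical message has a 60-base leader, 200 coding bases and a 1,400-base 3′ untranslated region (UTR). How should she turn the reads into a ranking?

**Solution**

The customary score, transcripts per million (TPM), pools signal from unlike sources, and so can exaggerate the one that matters. TPM is her nitrite, coding RNA is her benzene consumption, and UTR reads are the unrelated activity. Some ant genes are covered far more deeply in the UTR than in the coding sequence. The reason is unknown, but the result is that a minor peptide can look like a leading product.

She should rank by coding coverage. After splice-aware alignment, she should correct any misdrawn gene boundaries, total the aligned bases between start and stop codons, and divide by coding length. She can then normalise each library and average the four. This correction is reasoned but not benchmarked. For every leader, and every gene that moves sharply from its TPM rank, she should view the reads and confirm that they cover the mature peptide.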